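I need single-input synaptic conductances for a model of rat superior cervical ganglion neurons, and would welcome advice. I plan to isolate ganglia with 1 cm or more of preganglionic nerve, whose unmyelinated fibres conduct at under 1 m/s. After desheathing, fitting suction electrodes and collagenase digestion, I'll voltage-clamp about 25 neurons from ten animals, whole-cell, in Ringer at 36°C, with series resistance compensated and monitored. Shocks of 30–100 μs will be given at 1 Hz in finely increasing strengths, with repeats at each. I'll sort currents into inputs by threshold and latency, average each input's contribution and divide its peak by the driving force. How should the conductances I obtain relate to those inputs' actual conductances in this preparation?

The amplifier reports whatever current holds the soma at its command voltage, so the shock artefact could in principle add to a synaptic peak. However, 1 cm of nerve conducting at under 1 m/s imposes a delay of more than 10 ms, by which time the artefact from a 30–100 μs shock should have settled. With no input recruited, that later window would show flat baseline, whereas a real input appears as a delayed current with a distinct threshold.

Latency fluctuation could merge inputs or flatten their averages. To matter, it would have to approach the spacing between inputs or the width of the current's peak, roughly a millisecond or more. At a steady 1 Hz and constant temperature, jitter is more likely a few tenths of a millisecond, while the long, slow pathway spreads different axons over several milliseconds. Two inputs would also need similar thresholds to be confused, so misassignment should be occasional.

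Imperfect voltage control could hide some current. Series resistance is compensated, and as a rough example, 1 nA across a residual 2 MΩ costs only 2 mV of a 60 mV driving force. These neurons have dendrites, but are fairly compact electrically, so attenuation should be modest. Very strong inputs that escape clamp would reveal themselves through action currents.

The values should therefore be good estimates of each input's mean peak conductance at 1 Hz and 36°C, erring slightly low for the largest or most distal inputs. With driving force calculated from the nicotinic reversal potential and the junction-corrected holding potential, they are suitable for the model.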